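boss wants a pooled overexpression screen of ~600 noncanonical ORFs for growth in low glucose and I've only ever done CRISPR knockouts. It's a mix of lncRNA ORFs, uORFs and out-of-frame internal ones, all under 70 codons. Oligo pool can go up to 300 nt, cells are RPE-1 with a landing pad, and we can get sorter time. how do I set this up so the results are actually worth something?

I'd run a single-copy, inducible library in low versus normal glucose, pairing every ORF with a start-codon mutant. Unlike with guides, you have no built-in redundancy, and the RNA itself can cause a phenotype.

Seventy codons plus cloning adapters fit in 300 nt. Order each ORF untagged as native, synonymously recoded and start-dead versions, removing internal in-frame starts from the last. Add about 100 scrambled ORFs as neutrals, giving roughly 1,900 constructs. Clone GLUT1 or GLUT3 separately as a likely positive control.

Many small ORFs express well alone, but ribosomes can scan past an internal ORF's start when its native upstream sequence is missing, even with the Kozak context intact. How often is unclear, so first compare a few HiBiT-tagged internal ORFs in your pad with and without their full native leaders, upstream AUGs mutated. If leaders help, order priority candidates as longer gene fragments. Either way, a non-hit may simply be unexpressed.

- Pilot 0.25 to 1 mM glucose with dialyzed serum, aiming to slow growth by 30 to 50%. Keep cells subconfluent and feed daily, since they quickly exhaust the glucose.
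- Amplify the pool for about 12 cycles, clone with at least 100 colonies per construct, and sequence to check evenness.
- Measure recombination efficiency, your likely bottleneck. At 5%, 300 integrants per construct takes about 12 million cells. Sort for the landing pad's marker switch, using three independent transfections as replicates.
- Take a baseline pellet, induce for 48 hours, then split into the two media. Grow each for 10 to 12 doublings, keeping two million cells per passage.
- Amplify from about 12 µg of genomic DNA per sample, with one primer in the landing pad to exclude leftover plasmid. Aim for 500 reads per construct, and test the long GLUT control separately by flow competition.

Compare the arms with DESeq2 or MAGeCK. A convincing hit shifts in both coding versions while its start-dead partner stays neutral. Retest the best 10 to 20 individually against differently colored control cells, then tag them to confirm protein. For uORFs and internal ORFs, follow up with edits that preserve the main protein's sequence, and check its level.

If your pad isn't inducible, constitutive expression works, but compare the baseline with the plasmid pool to catch toxic ORFs lost early.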